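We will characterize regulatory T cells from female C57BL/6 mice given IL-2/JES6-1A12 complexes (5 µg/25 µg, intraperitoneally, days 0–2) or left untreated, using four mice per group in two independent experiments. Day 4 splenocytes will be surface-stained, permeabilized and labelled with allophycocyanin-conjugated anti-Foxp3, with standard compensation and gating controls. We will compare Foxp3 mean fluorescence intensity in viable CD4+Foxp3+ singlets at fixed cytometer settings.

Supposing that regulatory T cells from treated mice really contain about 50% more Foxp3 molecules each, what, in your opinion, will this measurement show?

A flow cytometer records the fluorescence of each cell as it crosses the laser. After fixation and permeabilization, anti-Foxp3 enters the nucleus and binds its target, so with antibody in excess and the detector in its linear range, the specific signal is roughly proportional to the number of accessible Foxp3 molecules in that cell. Gating on viable CD4+Foxp3+ singlets makes this a per-cell measurement, so the expansion of the regulatory population does not itself raise the mean.

IL-2/JES6-1A12 complexes drive regulatory T cells to enlarge and divide, which raises the question of whether they could look brighter just because they are bigger. For size to mislead, it would have to add substantial fluorescence unrelated to Foxp3. Larger cells do have somewhat more autofluorescence and nonspecific binding, but autofluorescence is low in the allophycocyanin channel, and a good Foxp3 stain sits roughly tenfold or more above background. If background were a tenth of the control signal and rose by half, it would add only about 5% to the total. Any extra Foxp3 that a larger cell carries is part of the real increase you have supposed. Size would matter for a claim about Foxp3 concentration, but your question concerns molecules per cell.

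I therefore expect the Foxp3 peak from treated mice to shift clearly to the right, with a mean fluorescence intensity about 1.5 times that of untreated mice, or slightly less because both values include some background. The single-cell distributions will overlap, but each mouse's mean rests on many cells, and four mice per group in two experiments should reveal a difference this large. Expressed relative to the untreated controls in each experiment, the result will fairly reflect the greater Foxp3 content per regulatory T cell.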